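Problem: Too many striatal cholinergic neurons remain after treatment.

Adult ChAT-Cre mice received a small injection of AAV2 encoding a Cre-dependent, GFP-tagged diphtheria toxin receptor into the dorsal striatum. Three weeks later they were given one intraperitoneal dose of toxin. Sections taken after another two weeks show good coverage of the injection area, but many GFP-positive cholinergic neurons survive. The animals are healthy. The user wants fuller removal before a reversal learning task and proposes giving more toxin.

Increase the dose stepwise, or add a repeat injection, and judge the result by striatal cell counts. Escalation can mislead when an inherited receptor allele is active in several organs, because accessible peripheral cells may vanish before the brain target responds. Such lines need a body-wide expression survey with low doses and early sampling. Here the receptor gene was supplied by a small, local AAV2 injection. Cholinergic neurons in the gut and elsewhere make Cre but have no receptor construct for it to activate.

Compare the present regimen with two stronger ones within your approved limits. Keep the vector batch, injection volume and harvest time constant. Include ChAT-Cre mice given a GFP-only vector and the same toxin regimen, and track body weight in all groups.

Count ChAT-positive neurons at matched striatal levels, and check that neighboring neurons are preserved. Adopt the lowest well-tolerated regimen that gives sufficient loss, then proceed to the task. If the remaining cholinergic cells are GFP-negative, improve vector coverage, since extra toxin will not remove untransduced neurons.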